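Anyone spotting yeast would naturally regard the glucose plate as a harmless control, since glucose represses the promoter driving the test gene. With a potent enzyme, however, growth can suffer even there, probably because a little is still made. In general, the output of an "off" state has to be observed before it can be called zero.

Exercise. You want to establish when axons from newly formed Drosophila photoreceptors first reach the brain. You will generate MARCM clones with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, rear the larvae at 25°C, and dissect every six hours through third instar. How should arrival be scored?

Solution. A first appearance is judged against a baseline, and this baseline depends on repression. Gal80 stands where glucose stood, and GFP outside clones would be the counterpart of poor growth on the control plate. Scoring the first green fiber could therefore date arrival too early.

Although the yeast explanation need not apply, such a fiber does exist. Bolwig's nerve, the larval optic nerve, is already in place and expresses GFP despite Tub-Gal80. Even without clones, expect one bundle through the optic stalk into the brain. Examine unshocked larvae of the full genotype at each age to learn its appearance. Identify and exclude it in every stack, and record arrival only for axons that you can follow from a green cell body in the disc.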